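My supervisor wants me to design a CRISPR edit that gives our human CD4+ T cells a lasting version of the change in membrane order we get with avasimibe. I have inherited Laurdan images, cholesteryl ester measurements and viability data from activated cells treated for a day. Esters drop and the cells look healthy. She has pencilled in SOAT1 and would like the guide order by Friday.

The target choice rests entirely on avasimibe, which also suppresses glucosylceramide synthase in these cells. I could edit the wrong gene. Whether that suppression affects membrane order is untested, so I will first measure plasma membrane hexosylceramide and ceramide, looking for a ratio below each donor's vehicle value. I will also repeat the imaging with vehicle, avasimibe, pactimibe at matched ester depletion, and eliglustat, since D-PDMP is too unselective. If only eliglustat mimics avasimibe, I will target the synthase. If only pactimibe does, with sphingolipids steady, SOAT1 stays. If both do, I will test both edits.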